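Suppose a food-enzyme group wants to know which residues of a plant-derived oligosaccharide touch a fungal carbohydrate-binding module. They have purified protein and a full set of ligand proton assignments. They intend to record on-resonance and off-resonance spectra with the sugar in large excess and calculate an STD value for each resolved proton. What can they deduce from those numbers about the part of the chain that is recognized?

The usual approach scales every STD to the largest and reads low values as little contact. Its flaw is the assumption that every proton remains observable.

For proton i, let I₀ be the off-resonance intensity and I_sat the intensity with the protein saturated. Then

η(i) = (I₀ − I_sat) / I₀

and the mapped value is 100 × η(i) / η(max).

The difference can vanish in two ways. If I₀ is well above the noise and I_sat equals it, little saturation reached the proton. If the protein broadens the signal into the noise, both terms are lost and η cannot be determined. The difference spectrum is blank in either case.

Next, η(max) is drawn only from surviving signals. Some proton always gets 100%, even if a closer contact has dropped out, so one lost residue puts the whole scale in doubt.

This happens with human galectin-4 and linker-bearing lacto-N-neotetraose, whose internal galactose gives no STD even at 50-fold ligand excess. The likely cause is exchange between free and bound sugar. Whether the fungal module behaves similarly has to be checked, and the argument shows how.

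1. Because subtraction hides the distinction, record plain 1D proton spectra of the sugar alone and with the module at the STD ratio.
2. Because changes must be attributable to protein, keep buffer, temperature and field the same.
3. Because broad lines are the evidence, omit the relaxation filter that would suppress them.
4. Overlay the spectra. Signals broad from the outset say nothing about binding and remain undetermined.
5. If particular signals broaden markedly or vanish only with protein, abandon the percentages. One serviceable replacement marks those protons as probably involved and marks clear STD separately, without ranking them.

If the overlay shows no marked selective broadening, the assumption holds, and the group should calculate the normalized map and use it.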